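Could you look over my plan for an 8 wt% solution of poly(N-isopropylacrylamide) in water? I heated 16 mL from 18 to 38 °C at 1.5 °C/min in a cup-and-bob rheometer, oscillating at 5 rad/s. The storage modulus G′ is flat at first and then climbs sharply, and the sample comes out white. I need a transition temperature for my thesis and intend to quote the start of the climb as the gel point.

Hold off, because that temperature could be too low. Fast heating can depress the reading, possibly because the sensor warms later than the liquid. Labs report mixed results, so establish your own error's direction. Run fresh portions at 0.2, 0.5, 1 and 2 °C/min, plot onset against rate, and quote only the slow range where it stops moving. Check the offset with a thermocouple in the solution.

Call that value the pre-gel onset, since chains can associate before gelling or clouding. Locate gelation separately, where tan δ is frequency independent in isothermal sweeps.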